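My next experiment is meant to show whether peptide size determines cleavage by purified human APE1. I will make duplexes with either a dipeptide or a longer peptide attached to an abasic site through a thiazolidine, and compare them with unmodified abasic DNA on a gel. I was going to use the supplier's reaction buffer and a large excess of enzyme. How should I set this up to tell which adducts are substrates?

Check the magnesium in that buffer first. At 10 mM MgCl2 and pH 7.5, even the dipeptide adduct is scarcely cut by micromolar APE1, so both substrates could look inert. Lowering the pH alone will not rescue incision, as magnesium is the bigger hindrance.

Test each duplex at 30°C under those standard conditions and at 0.1 mM MgCl2, pH 6.8, taking EDTA carryover into account. At low magnesium, increase APE1 until the yield stops rising, then switch to a 5–40 minute time course. Measure the remaining adduct band, with abasic and lesion-free duplexes alongside. Verify that each adduct is stable without enzyme and with enzyme plus 10 mM EDTA.

Then examine 3′-labelled versions. If the longer adduct yields a peptide-bearing fragment slower than the abasic product, count it as a substrate too. If it gives only the abasic-sized fragment, investigate reversal or contamination. If it survives excess enzyme and long incubation in both buffers while the abasic control is cleaved, report it as resistant under those two conditions.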